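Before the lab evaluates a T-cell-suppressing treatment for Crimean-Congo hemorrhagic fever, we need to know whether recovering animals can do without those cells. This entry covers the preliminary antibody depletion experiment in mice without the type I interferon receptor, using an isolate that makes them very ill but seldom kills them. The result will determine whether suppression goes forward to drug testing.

1. **Enroll four arms at once: isotype, CD4-depleted, CD8-depleted and doubly depleted.** In one such infection, most mice die after losing either subset, yet more survive after losing both. Testing only the pair could make suppression look harmless.
2. **Balance sex, cohort and total antibody dose.** Otherwise these could account for differences between arms.
3. **Give 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17 relative to infection.** Examine liver from extra mice on day 8 to confirm selective loss where disease occurs.
4. **Follow survival, daily weight and tissue viral RNA near day 21.** Double depletion prolongs illness and leaves more RNA in survivors' liver and spleen, a difference that is not clear on day 8.
5. **Establish the ranking here, because it varies among labs.** Repeat the experiment if a single arm survives worse than the double arm, and judge each subset against isotype.
6. **Decide on all three outcomes, since survival alone can hide harm.** Advance suppression only when confidence intervals rule out important harm in every depleted arm.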